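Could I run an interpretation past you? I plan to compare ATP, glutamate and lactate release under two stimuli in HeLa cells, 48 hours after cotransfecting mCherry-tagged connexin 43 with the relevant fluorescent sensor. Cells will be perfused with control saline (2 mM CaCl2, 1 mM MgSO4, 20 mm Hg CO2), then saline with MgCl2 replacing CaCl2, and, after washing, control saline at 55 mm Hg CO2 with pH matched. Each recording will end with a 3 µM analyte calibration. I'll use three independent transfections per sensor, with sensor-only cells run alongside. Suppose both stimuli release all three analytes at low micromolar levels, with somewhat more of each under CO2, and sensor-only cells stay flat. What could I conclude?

Each sensor reports analyte at the outer cell surface, but fluorescence could also change through intracellular acidification by CO2, altered divalent ions or release through native HeLa pathways. Without a contribution from connexin 43, those effects should appear in sensor-only cells too. Their flat traces, provided they respond to the closing calibration, make these explanations unlikely.

The calcium-free saline contains no chelator and 3 mM magnesium in total, so residual calcium and magnesium might keep hemichannels shut. Leftover calcium is probably in the micromolar range, roughly a hundredfold or more below control. More decisively, all three analytes appear under this stimulus, so the channels evidently open enough. Incomplete opening could contribute to the somewhat smaller responses, but there is no negative result here to misread as impermeability.

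The calibration could also transfer imperfectly between salines. Some extracellular lactate sensors need calcium, and acidification can dim fluorescent proteins. Such effects could shift a modest difference between stimuli, and applying the standard in each saline would measure them. They would be unlikely to create connexin-dependent increases in three different sensors under two different stimuli.

The reasonable conclusion is that connexin 43 expression allows HeLa cells to release ATP, glutamate and lactate both on calcium removal and on raising CO2 at constant bath pH, most simply through hemichannels permeable to all three. The similar pattern gives no sign of a major difference in selectivity between the two ways of opening. The somewhat larger CO2 signals can be reported as greater apparent release under these conditions, without implying a more permeable pore. The values are local concentration estimates that also depend on channel opening, intracellular supply and washout, so similar micromolar levels do not mean equal permeabilities to the three molecules.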